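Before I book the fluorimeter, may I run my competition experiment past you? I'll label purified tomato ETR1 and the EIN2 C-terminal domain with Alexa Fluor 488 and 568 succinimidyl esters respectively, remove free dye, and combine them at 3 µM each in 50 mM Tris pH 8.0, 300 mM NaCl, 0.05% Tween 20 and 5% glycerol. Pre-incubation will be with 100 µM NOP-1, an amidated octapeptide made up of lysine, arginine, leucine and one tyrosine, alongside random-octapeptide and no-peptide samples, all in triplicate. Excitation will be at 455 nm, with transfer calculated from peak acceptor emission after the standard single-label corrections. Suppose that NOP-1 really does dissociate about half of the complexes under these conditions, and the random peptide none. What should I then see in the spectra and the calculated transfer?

The readout depends on sensitised acceptor emission tracking the number of complexes, so the first question is whether NOP-1 could dim the dyes without separating the proteins. Tyrosine can quench Alexa Fluor 488 by electron transfer, but collisional quenching becomes substantial only at millimolar to tens-of-millimolar concentrations. At 100 µM, a rough estimate is below 1%. The cationic peptide could also associate with the sulfonated dyes, but mimicking this effect would require it to bind and quench a large fraction of them, which is unlikely in 300 mM NaCl. It absorbs no visible light, so it adds no inner filtering. Quenching the donor would also lower both peaks, whereas dissociation moves them in opposite directions.

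The other ingredients could matter if they reacted with the peptide or let it change the medium. However, free dye has been removed and Tris consumes residual active ester, so the peptide's amines will not become labelled. Any trifluoroacetate accompanying it should be below roughly 1 mM, too little to disturb 50 mM Tris, and both dyes are insensitive to pH here. Glycerol is identical throughout, and Tween limits losses to tube and cuvette walls.

Tween micelles could conceivably keep separated proteins close enough to transfer energy. ETR1 will carry detergent, but the soluble EIN2 domain and its hydrophilic label have little reason to follow it. Free molecules at 3 µM are tens of nanometres apart, against a Förster radius of about 6 nm, so bystander transfer should be small.

With NOP-1, donor emission near 520 nm should therefore rise and acceptor emission near 603 nm should fall. Corrected sensitised emission, and the transfer calculated from it, should drop to about half the no-peptide value, while the random-peptide sample should match no peptide. The raw 603 nm signal will fall by less than half because it includes donor bleed-through and directly excited acceptor.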